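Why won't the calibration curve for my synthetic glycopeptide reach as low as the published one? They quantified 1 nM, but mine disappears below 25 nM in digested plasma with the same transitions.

The likeliest reason is ion suppression or background from the plasma digest, especially if the authors enriched, depleted or used nanoflow. Those differences can easily account for 25-fold. Check their injection amount too, and whether 1 nM meant the original plasma or the final vial, in matrix or in solvent.

To find out, prepare 1, 5, 25 and 100 nM standards in both solvent and finished plasma digest, spiking just before injection, and include unspiked digest. Compare the slopes and baselines.

If only the solvent curve reaches 1 nM, the matrix is responsible. A shallower slope in plasma means suppression, so flatten the gradient around the peak and try a fivefold lower digest load. HILIC enrichment usually helps more: load in about 80 to 85% acetonitrile with 1% TFA and elute in water. A similar slope with a high baseline means interference. Oxonium ions such as m/z 204 and 366 come from most plasma glycopeptides, so try the more selective Y1 fragment. If unspiked digest contains your analyte, you'll need a surrogate matrix or a labeled calibrant.

If both curves are weak but linear, tune the instrument, because published settings rarely transfer exactly. Infuse about 1 µM standard, choose the strongest charge state, soften the source and step collision energy about 10 eV either side of the published value. Schedule the transitions to allow long dwell times while keeping 12 to 15 points across the peak.

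If the response drops abruptly at the low end, particularly in solvent, suspect adsorption during dilution. Use low-binding plastic, keep intermediate stocks at 1 µM or above in about 20% acetonitrile, and make the final dilutions directly in digest. Check the stock's net peptide content as well, since powder weight includes water and counterions.

Should you still fall short, enrich the parent protein from more plasma or move to lower flow. A labeled internal standard will improve precision, but it won't restore suppressed signal.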